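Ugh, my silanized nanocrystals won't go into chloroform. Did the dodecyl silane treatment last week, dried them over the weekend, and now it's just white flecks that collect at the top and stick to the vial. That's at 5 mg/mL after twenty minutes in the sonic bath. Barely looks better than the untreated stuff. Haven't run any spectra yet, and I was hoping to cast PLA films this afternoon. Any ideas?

My best bet is that drying locked the crystals into aggregates that a bath can't break. Poor grafting is next. Floating alone tells you little, since chloroform is nearly as dense as cellulose.

Try probe sonication on ice in the hood, pulsing for five minutes total. Meanwhile, run ATR on washed, dry powder against untreated material. Stronger bands near 2850 and 2920 cm⁻¹ point to aggregation. No difference suggests low coverage, so repeat the treatment, curing before washing.

If the dispersion holds for half an hour, add dissolved PLA and cast. Otherwise, cast only neat PLA controls today, since flecks will become defects. Next time, exchange the washed crystals through acetone into chloroform without a final drying, doing the centrifuging in acetone because they barely pellet in chloroform.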